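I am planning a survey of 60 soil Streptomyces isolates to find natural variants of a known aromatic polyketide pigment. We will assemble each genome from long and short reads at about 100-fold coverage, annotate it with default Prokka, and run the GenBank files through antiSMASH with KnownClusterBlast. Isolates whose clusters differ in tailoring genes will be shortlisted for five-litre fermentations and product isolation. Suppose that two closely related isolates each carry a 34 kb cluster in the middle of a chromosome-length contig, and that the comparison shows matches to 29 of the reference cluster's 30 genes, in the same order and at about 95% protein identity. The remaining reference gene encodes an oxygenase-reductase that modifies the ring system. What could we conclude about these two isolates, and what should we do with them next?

The tempting reading is that both isolates have lost the oxygenase-reductase and should make a differently modified pigment. The observation, however, is only that one reference protein received no match among the annotated proteins in the region.

An assembly gap is unlikely, given long and short reads at 100-fold coverage and a cluster in the middle of a chromosome-length contig. An unrelated pathway is ruled out by 29 genes in order at 95% identity. Divergence beyond recognition would be odd for one gene among such conserved neighbours, although replacement is possible.

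Annotation is harder to dismiss. KnownClusterBlast compares proteins, and antiSMASH relies on the gene calls supplied in an annotated GenBank file, so an uncalled gene looks identical to a deleted one. Prokka's defaults are general bacterial settings. Its gene caller can miss or misplace genes in GC-rich DNA, and it discards coding sequences that overlap predicted RNA genes, so even a spurious tRNA call could erase an intact enzyme. Agreement between the isolates offers little reassurance, because nearly identical DNA passed through the same software would reproduce the same error, just as common ancestry would reproduce a real deletion.

The 34 kb length cannot settle this without an alignment to the reference. A deletion should bring the flanking genes together, whereas an annotation failure should leave a gene-sized, apparently empty stretch between them. Distinguishing these takes minutes, against weeks for fermentation and isolation.

For now, the supportable conclusion is that both isolates carry a close relative of the reference cluster, with one gene unaccounted for. Before shortlisting either, search the reference protein against both complete assemblies with tblastn and inspect the reading frame at the expected locus. An intact but unreported gene seems somewhat more likely than true loss, and would remove this reason for fermenting them. If the gene is deleted or disrupted, with no intact copy elsewhere, shortlist one isolate as a candidate producer of a variant pigment.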